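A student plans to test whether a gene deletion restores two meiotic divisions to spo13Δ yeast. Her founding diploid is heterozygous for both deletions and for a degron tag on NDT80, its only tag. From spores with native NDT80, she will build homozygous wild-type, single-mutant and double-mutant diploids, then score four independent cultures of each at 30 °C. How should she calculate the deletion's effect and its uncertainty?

A tagged regulator in the pedigree raises the possibility of an uncounted mutation. Tags can reduce protein supply to a level that normal cells tolerate but that changes how mutants behave. Even uninduced, a degron lowers Ndt80 about tenfold and lets many spo13Δ cells divide twice, a rescue easily attributed to another gene.

That requires the tagged allele to be present in the cells scored. Here both parents of every experimental diploid carry native NDT80, so the tag has been left behind, and the ordinary analysis applies.

She should find the fraction dividing twice in each culture, then subtract the spo13Δ mean from the double-mutant mean. The confidence interval should treat the four cultures per genotype as the replicates. A clearly positive difference can be credited to the deletion.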